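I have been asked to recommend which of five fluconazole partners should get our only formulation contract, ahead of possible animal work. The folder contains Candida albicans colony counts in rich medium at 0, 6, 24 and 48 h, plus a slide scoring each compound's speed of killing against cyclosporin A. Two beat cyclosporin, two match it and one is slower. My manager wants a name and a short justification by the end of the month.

I need 72 h viable counts for all five before I name anything. The contract should go to a compound whose killing lasts, and the slide cannot identify one. Cyclosporin combinations can look excellent after a day and regrow by the third. Our fastest compounds might do likewise, while an apparently ordinary one keeps the yeast down. Even the 48 h counts could precede a recovery.

So I will repeat the cultures in replicate from about 10⁵ colony-forming units (CFU) per ml, with no-drug and single-drug controls. Cyclosporin stays as an early comparator, and I will add fluconazole with brefeldin A as a lasting one. Alongside, I will check whether the fluconazole minimum inhibitory concentration climbs more than twofold between 24 and 72 h. If it does not, our strain may lack the tolerance we hope to abolish.

I will sample everything at 0, 24, 48 and 72 h, however clear it looks, then wash and plate without drug. Spreading 100 µl neat gets me down to 10 CFU/ml, and plenty of late dilutions will keep recovering cultures countable.

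My deciding number is log₁₀(starting CFU) − log₁₀(72 h CFU), and I want at least three logs. Beside it go first-day kill and rebound, log₁₀(72 h CFU) − log₁₀(lowest CFU), which I will believe only beyond replicate noise. Candidates below detection are tied until lower doses or larger plated volumes separate them. If the curves are heading for a crossing, I will keep going.

Then I will confirm the favourite in a three-day dose matrix, spotting 2 µl of each resuspended well onto drug-free agar for 24–48 h. Blank spots would support my choice without proving sterility.

My justification must admit that the evidence on regrowth is limited, which is why I am testing our own compounds. It must also say that poor bioavailability could still defeat the winner in animals.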